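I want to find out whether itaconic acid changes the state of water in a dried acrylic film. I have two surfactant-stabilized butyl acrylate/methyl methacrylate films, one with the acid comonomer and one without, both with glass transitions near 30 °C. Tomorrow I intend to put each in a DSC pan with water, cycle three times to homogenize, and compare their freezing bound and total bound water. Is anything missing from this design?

Best answer: Move your booking back a week. Scanned straight after wetting, these films show no freezing bound water peak, even down to −60 °C. Total bound water is still substantial, but expect it to fall short of the week-soaked value by about a sixth to a half. That shortfall varies with formulation, so it can distort your comparison.

Weigh pieces of both films dry, keep them in excess water for about a week, and weigh again as you load them. The gain is total water. Scan between −60 and 60 °C at 5 °C/min. On cooling, free water freezes near −20 °C and freezing bound water near −45 °C. Subtract free water from total water to get total bound water.

You may wonder why three cycles won't do. They give too little contact time, because uptake takes days. Whether the incoming water only fills existing sites or also alters the film is unsettled, but you would prepare the samples identically either way. Give both formulations the same week in water and report that duration beside each value.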